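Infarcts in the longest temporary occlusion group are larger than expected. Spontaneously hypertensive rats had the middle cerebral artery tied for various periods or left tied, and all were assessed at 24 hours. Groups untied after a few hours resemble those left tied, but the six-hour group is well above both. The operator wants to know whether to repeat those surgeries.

This pattern can arise when reflow stops saving tissue early and begins harming it hours later, possibly through leaky vessels. Permanent occlusion is therefore no upper limit, and six-hour release can exceed it by roughly half, even with indirect measurement.

Keep the data. Before faulting the surgery, check that shams are undamaged and whether the late group swelled more, shown by a lower contralateral to ipsilateral hemisphere ratio. Test drugs against vehicle animals untied at the same hour. Reports are inconsistent, so confirm the pattern with concurrent permanent controls.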